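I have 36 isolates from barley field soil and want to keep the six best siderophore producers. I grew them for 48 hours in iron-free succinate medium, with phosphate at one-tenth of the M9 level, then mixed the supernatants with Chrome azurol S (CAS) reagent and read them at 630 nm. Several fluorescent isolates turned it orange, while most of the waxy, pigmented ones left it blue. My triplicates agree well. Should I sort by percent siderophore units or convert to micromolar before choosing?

Convert to micromolar, but keep all 36 until you have tried another carbon source. So far you have measured what they make on succinate. A strain can produce almost nothing on succinate and plenty on glucose. The reverse also happens, so switching everything to glucose could hide different producers.

Your low phosphate reduces interference with CAS, but it can also cost a strain more than half its yield. Diluting after growth often solves the interference without that loss.

1. Grow rich-medium precultures, wash them three times in saline, and inoculate M9-type medium without added iron.
2. Give every isolate separate, parallel cultures on 20 mM glucose and on succinate. This is the most important change. Using 30 mM succinate matches the carbon supplied. Add a third set on 5 mM benzoate if you can.
3. For several isolates, compare full phosphate (about 70 mM) with one-tenth strength. Record biomass and final pH, since phosphate is also the buffer. Keep full strength if it yields more.
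4. Sample on days 3, 5, and 9, because production may begin late or peak and decline.
5. Dilute full-phosphate supernatants and the medium blank fivefold in water, or further to reach the linear range. Make desferrioxamine B standards in equally diluted medium. Check that diluted medium reads like water with the reagent. If dilution hides weak producers, use low phosphate for them.
6. Add CAS reagent and read at 630 nm once the color is stable. Calculate (blank − sample)/blank, convert with the standard curve, and multiply by the dilution factor.
7. Rank each isolate by its highest titer across conditions. These equivalents are semiquantitative, so close values are ties.

Spot the isolates on CAS agar too. Any that grow poorly in liquid, or give a halo despite a negative supernatant, need another medium before you discard them.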